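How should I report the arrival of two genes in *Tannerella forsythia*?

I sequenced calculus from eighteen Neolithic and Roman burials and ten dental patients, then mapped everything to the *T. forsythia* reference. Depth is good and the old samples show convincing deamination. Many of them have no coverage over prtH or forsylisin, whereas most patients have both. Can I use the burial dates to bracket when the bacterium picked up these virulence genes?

Calculus reads come from a whole community, and an aligner places those from unrepresented species on the closest reference available. Ancient samples often contain *Candidatus* Tannerella abscondita, a sister species that maps to *T. forsythia* but lacks both your genes. Its DNA is just as old, so depth and deamination look fine. Both species survive today, and true *T. forsythia* already had these genes in antiquity. Find out which you have before dating anything.

1. Assemble each sample de novo and bin the contigs. Require at least 50% completeness and under 10% contamination, ideally 90% and 5%.
2. Add isolates and ancient and modern metagenome-assembled genomes from across *Tannerella*, including unnamed ones.
3. Cluster at 95% average nucleotide identity with dRep. This is the decisive step. Check that clusters form clades with both species-derived and universal markers. Distrust poor singletons, and consider merging clusters at 93–95% if the tree does not separate them.
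4. Now pick references. It is sensible to map competitively against one per cluster, flag mixed samples, and make a SNP alignment for each species. Labels for unassembled samples remain provisional.
5. Annotate everything the same way, build a pangenome, and compare gene frequencies through time within species. If your trend vanishes, it reflected species sampling. Look at relatives from other hosts too, since a gene's presence there favors loss over recent gain.
6. Plot completeness and contamination beside the tree to rule out grouping by quality. Revisit samples with excess SNPs or shared missing genes.
7. Verify absences by read mapping. Forsylisin and other KLIKK proteases assemble inconsistently, and genes around 35% GC may drop out of ancient data with either approach.

Don't shortcut this by naming the species from the two missing genes. And if you do have the sister species, their absence does not show that it was harmless.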